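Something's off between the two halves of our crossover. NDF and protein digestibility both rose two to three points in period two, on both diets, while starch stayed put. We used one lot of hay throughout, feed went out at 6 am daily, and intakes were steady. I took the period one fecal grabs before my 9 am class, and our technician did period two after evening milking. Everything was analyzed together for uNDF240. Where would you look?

I'd look first at sampling time. Your grabs came within three hours of feeding, and the technician's probably about 12 hours after. On a dry ration fed once each morning, fecal uNDF tends to be lowest in the first four hours and near its peak around 12, probably because meals and rumination move digesta unevenly. So period one likely reads low and period two high, on both diets. A marker shift of about 5% would move NDF and protein roughly as much as you saw. Starch is so nearly completely digested that the same error barely shows.

Start by comparing the feed and fecal uNDF values between periods. If fecal uNDF rose while diet uNDF held steady, timing fits. To test it, take morning and evening grabs from four to six cows on the same two or three days, and analyze them together. Have the technician sample alongside you once, to catch any differences in handling or drying.

If diet uNDF fell in period two instead, suspect the feed composites, since an unrepresentative sample inflates digestibility in the same way, even with one hay lot. Rerun retained samples and check them against uNDF calculated from the ingredients. Also check that the two periods weren't in separate incubator jars. If neither explains it, a real period effect from continued adaptation or weather is plausible.

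Your diet comparison is probably still sound. With balanced sequences, the period term absorbs a shift common to both diets, provided the diets have similar daily excretion patterns. Keep period in the model, report the sampling times and likely direction of bias, and be cautious about the absolute digestibilities. I wouldn't apply a correction afterward, because time and period are completely confounded.

Next time, collect every nine hours over three days, giving eight samples that represent every three hours of the clock, and composite equal dry weights by cow and period. If classes make that impossible, pool 6 pm and 6 am grabs so peak and trough roughly offset, or take one around 2 pm. Use the same times for three days in each period. These shortcuts may not hold on every ration, so check yours against round-the-clock composites from a few cows.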